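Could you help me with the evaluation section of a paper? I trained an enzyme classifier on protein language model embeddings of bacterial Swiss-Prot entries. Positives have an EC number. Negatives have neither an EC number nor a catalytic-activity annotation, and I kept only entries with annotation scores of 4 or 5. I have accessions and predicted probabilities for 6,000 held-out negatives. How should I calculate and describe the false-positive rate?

Grade those negatives first. A high annotation score means plenty is recorded, but catalysis may appear only in fields your filter ignored. Correctly flagging such a protein counts against your model.

1. For all 6,000, collect current names, families, EC numbers, reactions, catalytic Gene Ontology (GO) terms, qualifiers and cautions.
2. With predictions hidden, apply ordered rules, screening for inhibitors, pseudoenzymes and noncatalytic subunits before trusting names.
3. Assign "enzyme" for explicit EC, reaction or catalytic GO annotations, "likely enzyme" for name, family or tentative evidence, "nonenzyme" for a recognized noncatalytic role without catalytic evidence, and "uncertain" for insufficient or conflicting evidence. Read examples of each and refine the rules.
4. Tabulate each grade's size, mean probability and fraction flagged.

Describe the overall rate as positive calls among proteins lacking enzyme annotation. Beside it, report the rate among supported nonenzymes, with and without the uncertain group, since clear cases may be easier.

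Calls concentrated in the two enzyme grades suggest label errors, although homology-based annotations can share your model's mistakes. Calls on supported nonenzymes are probably model errors.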